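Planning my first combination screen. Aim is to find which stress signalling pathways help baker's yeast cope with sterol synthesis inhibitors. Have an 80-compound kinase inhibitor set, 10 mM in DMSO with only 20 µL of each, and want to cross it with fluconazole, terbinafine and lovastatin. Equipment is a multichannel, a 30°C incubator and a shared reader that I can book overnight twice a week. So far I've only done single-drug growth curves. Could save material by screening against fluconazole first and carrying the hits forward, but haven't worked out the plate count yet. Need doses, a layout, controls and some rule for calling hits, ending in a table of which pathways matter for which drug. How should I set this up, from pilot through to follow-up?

I'd screen all three drugs, since fluconazole first would miss drug-specific pathways. The library fills columns 2 to 11 of one 96-well plate, so three drugs plus a no-drug plate, run twice, makes eight plates. At 20 µM in 100 µL, that uses only 1.6 µL of each stock.

First, pilot twofold dilutions from about 128 µg/mL for each drug, and pick doses that reduce growth by 20 to 30%. Use buffered synthetic complete medium, a starting OD600 of 0.01 and constant DMSO, around 1%. Activate lovastatin lactone with ethanolic NaOH, then neutralise it. A pdr1 pdr3 deletion strain helps because yeast pumps out many inhibitors.

Dilute 4 µL of each stock to 2 mM in DMSO. On the day, dilute an aliquot 25-fold in medium and add 25 µL to 75 µL of cells with or without drug. Fill columns 1 and 12 with four wells each of blanks, vehicle, drug alone and a positive control, such as fluconazole plus 1 µg/mL FK506, checked in the pilot. Grow plates in a humid box at 30°C, then resuspend and read before vehicle wells plateau, around 16 to 20 hours. Repeat on another day, saving overnight curves for follow-up.

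Subtract blanks and express growth relative to vehicle. Expected combination growth is the product of the two single-agent values. Call a hit when growth falls below that by at least 0.2 and three control standard deviations in both runs. Retest compounds that halve growth alone at 2 and 5 µM.

Rebuy the best five to ten for 8 by 8 checkerboards in triplicate. Mammalian target labels often don't hold in yeast, so test pathways with deletions such as slt2, hog1 and cnb1. Losing the true target pathway should sensitise cells and largely remove the inhibitor's extra effect.

If an inhibitor hits with only some drugs, check compatibility before calling its pathway drug-specific. In Candida albicans, the Pkc1 inhibitor cercosporamide can miss Pkc1's role with terbinafine, possibly through an inactivating interaction between the compounds. Test the deletion against the drug that missed, with and without inhibitor. If it's hypersensitive, the pathway matters. If the inhibitor rescues it, switch to an unrelated one, such as the less selective staurosporine for Pkc1.

Your final table can then list pathways against drugs, giving each interaction score and whether the genetics agrees.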